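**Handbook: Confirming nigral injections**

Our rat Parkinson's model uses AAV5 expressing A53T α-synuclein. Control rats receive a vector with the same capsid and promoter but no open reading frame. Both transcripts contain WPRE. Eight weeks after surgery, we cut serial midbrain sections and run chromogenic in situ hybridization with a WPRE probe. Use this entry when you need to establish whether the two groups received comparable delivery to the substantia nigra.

1. **Titer both stocks by droplet digital PCR.** Match doses on these values, because qPCR titers can differ from them roughly twofold.

2. **Write down beforehand that the null should look weaker.** This step matters most. Coding transcripts fill the cell, whereas null signal tends to stay punctate, probably through nuclear retention or faster decay. The gap can persist when the null dose is higher and synuclein has killed many neurons. Densitometry can therefore make a good control injection look underdosed.

3. **Set detection on pilot sections and uninjected tissue.** Capture isolated puncta above background, since a threshold suited to filled cells may miss control cells.

4. **Judge delivery by spread.** Outline the territory containing labeled cells across the series. Coverage equals that territory's area within the nigra divided by total nigral area. Avoid positive-pixel area, which also rewards cell filling.

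5. **Record the cellular pattern.** Use high magnification and a nuclear counterstain. Faint puncta throughout the nigra fit successful null delivery, while absent or misplaced labeling suggests a surgical or assay fault.

6. **Compare density only within a construct.** Between constructs it also reflects RNA handling, so never require equal density, normalize outcomes to it, or exclude rats by a common intensity cutoff.

7. **Measure tissue vector DNA if you need to show equal delivery quantitatively.** Collect it from extra rats before degeneration, because cell loss can alter the amount remaining.

8. **Do not increase the null dose to match staining.** Higher doses can cause some gliosis. If the design already includes a higher dose, look for a wider labeled territory.

The evidence for this expectation is narrow and supports no fold correction. The mechanism is unconfirmed, and steps 3, 4 and 7 are reasoned safeguards, so try them on pilot tissue. The expectation does not cover protein-coding controls such as GFP.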